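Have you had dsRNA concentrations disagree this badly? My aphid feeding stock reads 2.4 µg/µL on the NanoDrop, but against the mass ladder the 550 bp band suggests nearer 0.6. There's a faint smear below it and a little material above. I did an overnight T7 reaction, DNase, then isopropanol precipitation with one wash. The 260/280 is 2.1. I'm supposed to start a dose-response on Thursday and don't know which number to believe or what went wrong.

Believe the gel for now. A fourfold gap is a familiar result of leftover nucleotides, which come down with isopropanol, survive one wash and absorb at 260 nm. Your 260/280 can't distinguish them from RNA. The smear and upper material are probably incomplete transcripts and imperfectly annealed strands, which add some absorbance too.

Clean up a small aliquot today on a silica RNA column, staying within its capacity. If the total by NanoDrop falls sharply while the band holds at equivalent loading, carryover is confirmed and you can clean the rest. Without columns, use 2.5 M LiCl for at least 30 minutes at minus 20 °C, spin hard, wash twice with 70% ethanol and keep the supernatant until you've checked recovery.

If the gap persists, suspect single-stranded RNA. Treat an aliquot with RNase T1, repurify and compare. The gel can also underestimate if the band is saturated, so run three or four twofold dilutions against the ladder, ideally post-stained. Agreement within about 30% is reasonable, using roughly 46 µg/mL per A260 unit.

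Thursday should be fine. Make every dose from one cleaned stock, and treat your control dsRNA identically. If time runs out, dose by the gel value and freeze an aliquot to measure later. Check now that 0.6 µg/µL covers your top dose after dilution into diet, and resuspend in less if not.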